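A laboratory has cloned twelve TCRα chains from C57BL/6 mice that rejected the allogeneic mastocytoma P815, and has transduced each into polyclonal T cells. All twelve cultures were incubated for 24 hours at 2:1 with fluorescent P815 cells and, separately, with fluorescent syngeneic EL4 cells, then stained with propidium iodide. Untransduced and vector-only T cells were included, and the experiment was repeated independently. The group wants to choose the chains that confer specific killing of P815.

Choose the chains directly from the measurements in hand. For each well, divide the number of dead fluorescent targets by the number of all fluorescent targets. Compare the groups by ANOVA with Tukey's correction, and retain chains that kill significantly more P815 cells than both control populations do while sparing EL4.

More care is needed when proliferation against a tumor determines which chains reach the killing assay. T cells can destroy a target without measurably dividing in response to it, possibly because the tumor offers little costimulation. Such a filter may remove about half of the useful chains, although that estimate rests on little evidence. It should therefore be paired with stimulation by splenocytes of the tumor's MHC haplotype, with a response to either being enough to advance.

Here, however, all twelve chains were tested for killing, and none had to show proliferation first. A chain that kills without driving division has already had its chance to be detected. A splenocyte assay would not alter the selection, so the ordinary analysis is sufficient.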